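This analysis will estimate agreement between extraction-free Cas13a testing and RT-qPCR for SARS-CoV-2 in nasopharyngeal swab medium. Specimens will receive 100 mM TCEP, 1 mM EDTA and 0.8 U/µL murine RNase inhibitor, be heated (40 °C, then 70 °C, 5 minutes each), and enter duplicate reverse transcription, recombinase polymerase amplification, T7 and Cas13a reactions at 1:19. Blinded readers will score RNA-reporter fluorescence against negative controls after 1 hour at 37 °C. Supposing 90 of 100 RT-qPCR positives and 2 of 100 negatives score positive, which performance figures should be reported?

Report positive percent agreement of 90% (90/100; Wilson 95% confidence interval about 83–94%) and negative percent agreement of 98% (98/100; about 93–99%). Give the full two-by-two table, including the ten missed positives and two discordant negatives. Overall agreement is 94% (188/200), and Cohen's kappa is 0.88.

These are agreement figures because RT-qPCR is itself an imperfect comparator. Predictive values should not be taken directly from this panel, since its 50% positive fraction was set by design. Showing positive agreement by Ct value will help readers apply the results, as misses are most likely in specimens with little virus.

Could RNases surviving in the unextracted medium undermine these figures? TCEP at 100 mM with heat breaks the disulfide bonds that RNase A-type enzymes need, EDTA suppresses metal-dependent nucleases, and the inhibitor adds protection before the heating is complete. The sample is then diluted about twentyfold. The results also limit the possible effect. Widespread reporter cleavage would light up negative specimens, yet 98 of 100 stayed negative, and widespread destruction of viral RNA is incompatible with detecting 90 of 100 positives. If residual RNase caused an occasional discordant result, that is a real error of the extraction-free method and is already counted in the estimates.

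The figures therefore stand without correction: the test detected 90% of RT-qPCR positives and agreed on 98% of RT-qPCR negatives in this specimen type.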